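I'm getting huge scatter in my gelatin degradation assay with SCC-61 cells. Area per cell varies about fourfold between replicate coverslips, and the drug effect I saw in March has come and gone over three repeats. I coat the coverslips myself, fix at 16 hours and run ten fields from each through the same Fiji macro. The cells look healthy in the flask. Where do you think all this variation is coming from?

I'd suspect the coating first, because replicate coverslips share the same cells, and gelatin thickness and crosslinking strongly affect how quickly holes appear. Compare background brightness in your existing raw images. If it tracks degradation, you have a coating problem, possibly amplified by a fixed macro threshold. Overlay the masks on your best and worst coverslips too. If they miss obvious holes or count shading, flat-field correct and threshold relative to nearby intact gelatin.

For the next run, coat one batch with fully dissolved gelatin at 37°C, using identical volumes and draining times. Crosslink with fresh 0.5% glutaraldehyde for exactly 15 minutes, and randomise coverslips between treatments.

Next comes uneven seeding and sampling. SCC-61 cells cluster, and a few heavy degraders can dominate ten fields, so check whether your scores track nuclei per field. Seed a well-dispersed suspension and image at least 100 cells per coverslip at preset positions. Try 4 to 6 hours as well, since merged holes at 16 hours can hide a drug effect.

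Run six untreated coverslips before retesting the drug. If they still scatter, compare with commercially coated ones. If they agree but the drug effect still wanders, use a fresh drug aliquot, fix the serum lot, passage range and harvest confluence, and test for mycoplasma.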